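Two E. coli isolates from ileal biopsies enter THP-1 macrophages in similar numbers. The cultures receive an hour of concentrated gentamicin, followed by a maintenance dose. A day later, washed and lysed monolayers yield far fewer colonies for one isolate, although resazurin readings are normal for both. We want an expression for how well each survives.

Begin by accounting for the starting intracellular population, L0. The later count is

L = L0 + births − intracellular deaths − live exits.

Gentamicin destroys whatever exits, so L/L0 cannot separate the last two terms. Neither can resazurin, which averages away scattered dying cells that eject bacteria.

If a fraction f leaves every two hours, exit alone multiplies the count by (1 − f)^12 over a day. Supposing f were 0.10 for one isolate and 0.01 for the other, identical killing would leave a roughly threefold gap.

We therefore need f. Two hours before harvest, wash twice, plate the final wash to check carryover, and supply antibiotic-free medium. At harvest, plate the whole supernatant for S and that well's lysate for L. Then f ≈ S/(S+L).

This assumes no extracellular division. Optical density can miss early divisions, so test each isolate by timed colony counts of macrophage-free supernatant, and shorten the interval if counts rise.

Rank by L/L0 with f alongside, withholding the label "poor survivor" where f is high. Total recovery, (S+L)/L0, omits earlier exits, so estimating cumulative loss requires several intervals.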